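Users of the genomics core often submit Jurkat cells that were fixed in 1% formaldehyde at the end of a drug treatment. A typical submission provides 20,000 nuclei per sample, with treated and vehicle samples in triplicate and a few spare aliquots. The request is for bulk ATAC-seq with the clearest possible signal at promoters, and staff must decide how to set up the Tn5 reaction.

Run these reactions at 55 °C. Fixed nuclei gain roughly 50% in transcription start site (TSS) enrichment over the usual 37 °C, whereas native nuclei lose enrichment and should stay at 37 °C.

1. Test the spares at both temperatures, because the effect is not established across cell types. Compare aggregate TSS peak height divided by coverage 2 kb away, together with mitochondrial content and nuclear reads in pooled peaks. The last measure alone would conceal the benefit.
2. Assemble the normal 20 µL reaction in Nextera or Omni buffer, which behave alike, and incubate for 30 minutes without shaking. Use the chosen temperature for the entire submission, so that it cannot mimic a drug effect.
3. Digest with SDS and proteinase K for 15 hours at 65 °C and 1,000 rpm before purifying, to release crosslinked DNA.
4. Quote for at least the nuclear read target divided by one minus the mitochondrial fraction. Around half the reads may be mitochondrial, and heat increases that share.
5. Offer 37 °C if cost or enhancers become the priority, since it wastes fewer reads and covers enhancers slightly better.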